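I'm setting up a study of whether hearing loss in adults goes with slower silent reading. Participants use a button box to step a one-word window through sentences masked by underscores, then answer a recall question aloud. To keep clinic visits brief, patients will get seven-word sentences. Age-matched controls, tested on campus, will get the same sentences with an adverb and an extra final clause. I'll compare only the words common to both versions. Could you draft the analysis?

Time spent on a word in a moving window can depend on the length of the whole sentence, including parts not yet uncovered. Expect shared words to take roughly a quarter less time in the longer version, although there is more to remember. Your patients could therefore look about a third slower (1/0.75) with no real deficit, and no model could separate hearing status from version.

1. Give both groups the same sentences. If clinic time is tight, use the short set for everybody.
2. Keep the number of trials, the fillers and the types of question identical as well.
3. Fit log(RT) ~ group * trial + (1 | participant) + (1 | item), with supported random slopes, standardized trial, and controls coded −0.5 against patients at +0.5.
4. Report 100 × (exp(b) − 1), where b is the group coefficient.

The expected speedup comes from incidental evidence, and the idea that readers pace themselves by the visible underscores is untested. To check its size on your equipment, randomly assign additional controls to either version and compare shared words, omitting the formerly final word and the word after the adverb.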